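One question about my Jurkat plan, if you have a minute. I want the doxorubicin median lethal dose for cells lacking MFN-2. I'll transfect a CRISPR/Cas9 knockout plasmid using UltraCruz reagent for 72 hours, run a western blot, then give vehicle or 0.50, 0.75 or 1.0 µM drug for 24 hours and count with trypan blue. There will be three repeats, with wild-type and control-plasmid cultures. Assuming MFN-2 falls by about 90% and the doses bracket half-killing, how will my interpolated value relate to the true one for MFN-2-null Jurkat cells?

I'll follow the cells from transfection to the count. Jurkat cells transfect poorly with lipid reagents, but a 90% fall in MFN-2 would mean that delivery, editing and protein turnover had largely succeeded. What remains could be roughly a tenth of cells with normal protein, or a little protein left in many edited cells.

Could that unedited tenth distort the result? Even if it survived completely, half-killing of the culture would correspond to about 56% killing of the nulls. If it died completely, the figure would be about 44%. On a reasonably steep curve, those extremes shift the dose by roughly 10 to 15%, and the real shift should be smaller. Twenty-four hours gives little time for that minority to take over.

At the count, early apoptotic cells still exclude trypan blue and disintegrated cells disappear. That makes the number specific to this assay and time, but the same would apply to a pure null culture. Your control plasmid will reveal any substantial sensitisation from transfection.

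I would expect your interpolated value to be close to the true 24-hour trypan blue value for MFN-2-null cells, probably within about 10%, with any bias from residual MFN-2 pulling it slightly towards wild type.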